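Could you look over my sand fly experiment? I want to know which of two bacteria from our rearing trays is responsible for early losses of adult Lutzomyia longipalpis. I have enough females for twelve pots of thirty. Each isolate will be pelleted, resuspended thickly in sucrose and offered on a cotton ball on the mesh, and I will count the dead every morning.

Usually that cotton ball is the only drink, which mixes infection with water restriction and can make a mild isolate look deadly. Sucrose controls miss this because their drink is clean. Split each treatment, controls included, between pots with a separate, constant supply of sterile water and pots without. Compare the isolates within each condition, and plate guts to see whether water lowered exposure. Excess deaths despite water are unlikely to be thirst alone. This concern comes from limited mosquito evidence, so your paired pots will show whether it applies to sand flies.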